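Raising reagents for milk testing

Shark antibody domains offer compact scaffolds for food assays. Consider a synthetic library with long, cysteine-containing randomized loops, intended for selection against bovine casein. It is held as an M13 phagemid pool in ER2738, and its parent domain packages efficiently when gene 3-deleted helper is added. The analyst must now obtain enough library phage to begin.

Test the library itself, because superinfection may yield orders of magnitude less than the parent predicts. One unconfirmed explanation is that harmful variants spread between cells through F pili. If the yield is poor, purify the plasmid pool from a helper-free culture and electroporate it into F-negative DH5alpha already carrying helper DNA. Obtain at least three times as many transformants as clones, allow recovery, and harvest phage after overnight growth at 32°C with both selective antibiotics. Reserve F-positive cells for cloning, titering and recovery after panning, returning purified plasmid to the F-negative producer each round.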